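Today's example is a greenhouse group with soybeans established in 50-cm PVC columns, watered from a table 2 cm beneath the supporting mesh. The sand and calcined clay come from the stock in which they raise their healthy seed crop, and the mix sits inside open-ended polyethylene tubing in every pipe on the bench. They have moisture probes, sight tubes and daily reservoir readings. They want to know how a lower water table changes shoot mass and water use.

When would we distrust columns like these? We would worry if the mix lay directly against PVC, because wick-watered soybean can then be stunted and shallow-rooted, controls included. That concern rests on one growing system, and its mechanism is unknown. Here, though, polyethylene already separates the mix from every pipe wall. The medium also carries healthy plants to seed. The group can go ahead with the ordinary comparison, so let us walk through it.

First, plot moisture against height above the water table, and use that curve to select the treatments. As a rough guide, expect a 10-cm drop to cost about a fifth of shoot mass and a 30-cm drop about half, though your own mix will determine the response.

Second, assign columns to treatments at random. Leave the controls where they are, lower the float valves for the others, and confirm the new levels in the sight tubes.

Third, set aside about four days of readings. The columns are draining toward a new moisture profile during that time, so the reservoirs do not track what the plants take up.

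Fourth, multiply each fall in reservoir level by the cross-sectional area of the reservoir. If the area were 200 square centimeters and the level fell 1.5 centimeters, that would be 300 milliliters. Keep watching the probes, since this calculation assumes that the water stored in the column stays constant.

Fifth, cut, dry and weigh the shoots. Continue reading the reservoirs briefly afterward. Loss should be negligible, which tells you that leaks and evaporation contributed little. Have the usual look at rooting depth in a few controls as you clear the bench.

Finally, divide each treatment's mean shoot mass and water use by the corresponding control mean, and report the uncertainty from the replicates. You can read those differences as the response to lowering the water table.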